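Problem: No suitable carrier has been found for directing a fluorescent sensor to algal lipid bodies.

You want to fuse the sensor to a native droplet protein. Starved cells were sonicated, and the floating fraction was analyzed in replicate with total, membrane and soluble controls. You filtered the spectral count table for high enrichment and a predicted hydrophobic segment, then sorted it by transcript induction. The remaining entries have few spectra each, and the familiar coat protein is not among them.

Likely cause: The filters can exclude the best carriers. In a crude but serviceable preparation, a plentiful coat protein may show no enrichment against any control. It may be diluted by other floating material, or carried into the controls on residual droplets, though neither explanation is established. Meanwhile, many doubtful, scarce proteins look highly enriched or exclusive.

Check first: Look for intact droplets with a lipid stain and confirm that the familiar coat protein is abundant in the floating fraction. If both hold, keep the preparation. Do not reject it because of that protein's ratio, or reset your threshold to match it.

Remedy: Rebuild the list so that abundance is sufficient for entry.

1. Return to the unfiltered table and retain proteins found in every lipid body replicate with a minimum of two peptides.
2. Compute abundance as (count/length) divided by the sample's sum of (count/length), and average the replicates.
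3. Form a separate lipid body to control ratio for each control, labeling nondetections.
4. Enter the highest 10% by abundance automatically. Add proteins that are detected only in lipid bodies, exceed tenfold enrichment against any control, exceed fivefold induction, or have lipid-related homologs.
5. Set aside evident contaminants, order the rest by abundance, and test mostly from the top, as far as resources allow.
6. Where abundances are comparable, prefer enrichment against every control. Still test a few abundant proteins with flat ratios, especially coat protein lookalikes.

Remove the hydrophobic segment requirement, because genuine residents can lack one. Weak induction is no reason for exclusion, and strong induction alone should not advance a scarce protein.

Confirm the fix: Adopt a carrier only after its fusion colocalizes with a neutral lipid stain. Plan for more failures than successes, and consider missing binding partners if you test in another species. The ranking has not been validated broadly, so treat its cutoffs as provisional. Give enrichment more weight if a cleaner isolation strongly enriches known coat proteins.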